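To someone who studies peptide assembly, a scattering pattern without its 4.8 Å peak ordinarily means that the β-sheets have gone. Some fibrils nevertheless keep their sheets without producing this X-ray signal, possibly owing to oblique packing. Infrared spectra and electron micrographs distinguish them from unassembled material. More generally, when identification rests on a single sign, a change of form can pass for disappearance.

**A case from histology**

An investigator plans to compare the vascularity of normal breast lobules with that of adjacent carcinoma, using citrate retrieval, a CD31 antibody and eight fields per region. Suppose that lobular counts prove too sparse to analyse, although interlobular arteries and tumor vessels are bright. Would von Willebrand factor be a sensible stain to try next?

Sparse counts from a single identifying sign are ambiguous, since objects that lack the sign look just like objects that are missing. CD31 corresponds to the scattering peak, and lobular capillaries to the atypical fibrils, though the resemblance is one of inference only. Accepting the counts could understate normal vascularity and overstate tumor angiogenesis. A second test helps only if it sees what the first cannot.

Von Willebrand factor is a poor choice, because most normal lobular capillaries can lack detectable amounts of both conventional markers while expressing CD36. Carcinoma vessels usually express CD31 without CD36. Stain for these two together, in separate channels. Results differ between laboratories, so first titrate CD31 on lobular capillaries and examine CD36-only structures for a laminin sheath and single-file erythrocytes. Select fields by anatomy, exclude adipocytes, and score each validated vessel once if it carries either marker.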